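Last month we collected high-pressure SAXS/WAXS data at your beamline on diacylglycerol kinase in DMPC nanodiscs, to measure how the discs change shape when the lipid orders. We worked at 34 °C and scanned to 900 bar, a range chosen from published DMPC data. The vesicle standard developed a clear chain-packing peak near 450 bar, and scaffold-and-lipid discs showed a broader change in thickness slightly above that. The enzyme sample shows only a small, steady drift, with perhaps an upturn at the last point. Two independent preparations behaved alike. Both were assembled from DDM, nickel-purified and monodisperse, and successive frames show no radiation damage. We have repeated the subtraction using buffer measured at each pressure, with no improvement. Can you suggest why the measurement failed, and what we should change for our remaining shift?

I doubt the measurement failed. Most likely, the enzyme has broadened the transition and pushed it beyond 900 bar, and your final upturn may be its onset. The trimer's nine transmembrane helices take up considerable space, leaving much of the lipid in contact with enzyme or scaffold and less able to order. Even one small protein can delay ordering in a DMPC disc by roughly 600 bar, so a range based on pure lipid can fall short. Your controls show that the cell and temperature were fine, so I would stop reworking the subtraction.

For the remaining shift, lower the temperature and extend the pressure range. The DMPC transition rises by about 22 °C per kbar, so working at 28 °C gains you nearly 300 bar. If you are limited to about 1000 bar, try 25 °C, where loaded discs will probably still start fluid, although empty ones will be partly ordered. Scan to 2000 bar, or the cell's rated limit if lower, in 100 bar steps with a few minutes of equilibration each. Aim for a baseline on both sides of the change, and collect buffer and empty discs under matching conditions. Include several descending points and a final ambient frame, since lipid ordering should reverse, whereas aggregation generally will not.

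Your enzyme's offset may be quite different, so before coming, run DSC or a Laurdan fluorescence melt on loaded and empty discs from about 5 to 45 °C. Allow roughly 45 to 60 bar for each degree between the loaded discs' midpoint and your working temperature. Include an aliquot treated with fresh Bio-Beads, because residual DDM is the next most likely cause and could affect both preparations equally. If that raises or sharpens the transition, treat the whole batch and repeat gel filtration.

If there is barely any melt, measure lipid per disc by phosphate assay. There may be too little free lipid to order cooperatively, in which case I would reassemble with more DMPC and a larger scaffold, such as MSP1E3D1 if you used MSP1D1.

Follow the position of the SAXS minimum and the bilayer maximum, as the WAXS chain peak can be too weak to see in discs. Loaded discs may thicken less than empty ones, since the lipids nearest the enzyme may stay disordered. If pressure still falls short, an ambient-pressure cooling series to 5 °C is your best fallback for capturing the shape change.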